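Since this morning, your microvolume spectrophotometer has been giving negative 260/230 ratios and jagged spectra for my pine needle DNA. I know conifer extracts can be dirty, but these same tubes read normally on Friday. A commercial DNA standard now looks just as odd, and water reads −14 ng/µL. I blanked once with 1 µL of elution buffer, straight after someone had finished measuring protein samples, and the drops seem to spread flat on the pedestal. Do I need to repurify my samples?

No, don't repurify. An odd standard and negative water point to the measurement, most likely a bad blank on a pedestal coated with protein. Protein and detergent residues make drops spread, so the liquid column doesn't form properly.

1. Clean both surfaces. Put 3 to 5 µL of deionized water on the pedestal, lower the arm for two to three minutes, and wipe with a dry, lint-free tissue. For stubborn protein, use 0.5 M HCl followed by water if the manual allows it.
2. Check that a fresh water drop beads up. If it still lies flat, recondition both surfaces with the manufacturer's compound (PR-1 for a NanoDrop).
3. Blank with 2 µL of fresh elution buffer, which forms a column more reliably than 1 µL.
4. Measure another drop of buffer as a sample. Expect a flat trace within about 2 ng/µL of zero, and clean and blank again if it isn't.
5. Read the standard, then your extracts, using 2 µL and wiping between drops. They should be close to Friday's values.

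If the standard still looks jagged with drops beading properly, restart the instrument, run its diagnostics and send the results to whoever services it. Meanwhile, use Friday's readings or a fluorometer, and discard this morning's numbers.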